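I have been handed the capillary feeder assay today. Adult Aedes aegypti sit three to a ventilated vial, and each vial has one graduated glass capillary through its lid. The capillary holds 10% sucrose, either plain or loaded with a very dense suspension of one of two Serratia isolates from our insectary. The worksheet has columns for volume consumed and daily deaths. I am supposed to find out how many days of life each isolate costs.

When the only drink is dense with bacteria, lifespan reflects water shortage as well as infection. The shortage might cost a few days with a harsh isolate and over a week with a mild one, shrinking the difference I want. My controls cannot reveal this, because plain sucrose hydrates them.

So I need a second, well-separated capillary of sterile water, changed daily, for all treatments. I will keep matched single-capillary vials from the same cohort for comparison, and drop those first if space runs out. All sugar gets renewed together, and exposed vials get no clean sugar.

Water could lower bacterial intake, so I will plate about six guts per group from spare vials at 24 to 48 hours, and again later. Better survival at similar loads would suggest water stress, while lower loads could mean less exposure or clearance.

I will calculate each treatment's median survival with water minus that without, test isolate by water allowing for vial and cohort, and report both conditions. The expected sizes rest on little evidence, so this is also my check.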